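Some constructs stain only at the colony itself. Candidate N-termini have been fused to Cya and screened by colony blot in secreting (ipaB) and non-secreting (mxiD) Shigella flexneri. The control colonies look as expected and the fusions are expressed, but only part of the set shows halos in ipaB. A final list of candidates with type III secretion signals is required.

Retest every halo-negative fusion in liquid before rejecting it, because plates can overlook a substantial share of signals. Fractionate exponential cultures of both strains, concentrate supernatants about 25-fold, and probe for Cya. Verify IpaD release from ipaB and retention of cAMP receptor protein for each construct.

Calculate (S/c)/(S/c + P), where S and P are unsaturated supernatant and pellet intensities and c is the supernatant-to-pellet ratio of culture volumes loaded. Require a clear, ipaB-specific fraction, using known secreted and non-secreted fusions as guides because no validated threshold exists. Score a mere trace from a highly expressed fusion as "no signal".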